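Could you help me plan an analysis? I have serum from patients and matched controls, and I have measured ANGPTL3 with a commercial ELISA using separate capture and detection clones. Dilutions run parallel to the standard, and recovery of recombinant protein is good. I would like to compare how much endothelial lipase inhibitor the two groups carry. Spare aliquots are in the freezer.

Remeasure those aliquots with a trimer assay. Inhibition requires trimers, and your standard is mostly trimeric, but serum ANGPTL3 appears to be mostly full-length monomer. Your kit counts both, probably overstating the inhibitor more than twofold. Parallelism and recovery cannot reveal this.

1. Split one N-terminal monoclonal, biotinylating half for capture and labelling half for detection. A captured monomer has no epitope left, so only oligomers register.
2. Calibrate with wild-type protein checked by blue native PAGE.
3. Fractionate pooled serum on Superdex 200. Expect one early trimer peak, with a larger, overlapping monomer peak in your kit alone.
4. Repeat with separate spikes. Wild type should raise the trimer peak, whereas the trimerisation-defective L124A mutant should barely affect it.
5. Test purified ANGPTL3/8, which could bridge identical antibodies, and correct for any signal.

Compare trimers between groups under matched fasting conditions, reporting total ANGPTL3, the trimer-to-total ratio and ANGPTL3/8 alongside. Monomer inactivity is inferred from mutants, and evidence for monomer predominance comes from limited sampling, so check the ratio in both groups.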